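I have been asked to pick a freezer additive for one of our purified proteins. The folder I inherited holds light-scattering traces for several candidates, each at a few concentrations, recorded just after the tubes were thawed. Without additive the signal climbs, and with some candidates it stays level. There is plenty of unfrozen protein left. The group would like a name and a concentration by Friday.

A quick answer would count every level trace as rescued protein, and I could end up recommending a tube of precipitate. These recordings began after the freezing damage, and big particles dominate the signal. Aggregates that have simply stopped growing would also draw a level line.

So I need to know how much protein stays dissolved. I'll freeze fresh dose series, thaw and centrifuge them, and calculate the loss as 1 − A/A₀, with A the supernatant's protein absorbance and A₀ that of never-frozen material. I should book the ultracentrifuge, since our benchtop model may remove less.

What range do I need? Sugars, polyols and cyclodextrin should run from well below 1 mM to tens or hundreds of millimolar, far past where the traces level off. Polysorbate stays around 0.2–0.8 mM. I can't dismiss low doses, because they do help some proteins.

I'll recommend the dose where loss reaches zero, even if that reorders the candidates. Until then, recovery is unknown. Folding and activity will need their own checks.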